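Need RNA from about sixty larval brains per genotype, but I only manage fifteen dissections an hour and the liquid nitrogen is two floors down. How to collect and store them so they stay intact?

Skip the liquid nitrogen and collect the brains straight into TRIzol. It inactivates RNases as it penetrates, which is fast in tissue this small, and you can freeze batches and pool them later.

Assuming these are Drosophila, dissect a few larvae at a time in cold PBS, keeping the rest alive on food. Move each cleaned brain to a fresh drop of PBS on ice, and every 20 to 30 minutes transfer the batch into a low-binding tube holding 125 µL of TRIzol. Use forceps or a tip prewetted with 0.1% Tween, since brains stick to dry plastic, and keep PBS carryover below a tenth of the volume. Open the tube in a hood, and rinse any forceps that touch TRIzol before dissecting again.

After each hour, homogenize with a disposable pestle, leave for five minutes at room temperature and freeze. The lysate keeps for months at minus 80°C, and a nearby minus 20°C freezer is fine for a few days. Four tubes give you sixty brains in 500 µL. Extract that with 100 µL of chloroform and add 10 to 20 µg of glycogen at the isopropanol step so you can see the pellet.

If there's no hood nearby, collect into a column kit's guanidinium lysis buffer, homogenize and freeze in the same way, then use a micro column. Freezing batches in minimal liquid on dry ice also works well, provided you add lysis reagent before they thaw. RNAlater is my last choice because it makes tiny brains awkward to recover.

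Since each genotype takes four hours, alternate genotypes within sessions and match larval stage, so that collection time doesn't masquerade as a genotype effect. Before committing to the full collection, extract one practice batch to check yield and integrity, as you may need fewer than sixty. Insect 28S rRNA splits on heating and runs near 18S, so a single peak or close doublet on the Bioanalyzer is normal.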